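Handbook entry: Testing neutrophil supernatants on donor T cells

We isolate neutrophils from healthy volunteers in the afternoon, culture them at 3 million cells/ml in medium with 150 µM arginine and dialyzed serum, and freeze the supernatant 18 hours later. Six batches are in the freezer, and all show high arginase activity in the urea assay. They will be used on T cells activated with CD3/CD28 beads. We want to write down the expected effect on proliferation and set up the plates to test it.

Expect these batches to increase proliferation, possibly severalfold. Neutrophils release a small T cell stimulant within minutes, whereas their arginase needs about 48 to 72 hours of conditioning to remove enough arginine to dominate. The urea assay reports capacity under optimized conditions, so a high reading does not mean that transferred enzyme will starve the T cells in time.

1. Prepare fresh supernatants at 30 minutes and 24, 48 and 72 hours to run beside the frozen batches. This step matters most, because harvest time sets the direction of the effect.
2. Cover 0.25 to 5 million neutrophils/ml at each time. Three days at a little over a million cells/ml or more can stop division, while the sparsest cultures may not suppress at all.
3. Make each supernatant with and without 1 mM nor-NOHA from the start. An inhibitor added at harvest cannot restore arginine already lost.
4. Include activated T cells in plain medium, inhibitor alone and arginine-free medium. These show the baseline, any drug effect and the response to starvation.
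5. Measure arginine at harvest and after T cell culture. You need both readings because dividing T cells also consume it.
6. Activate for 48 hours, pulse with labeled thymidine for 16 hours, and divide counts by the same donor's activated medium control. Confirm ratios above one by dye dilution, which shows actual division.
7. Read the inhibited arm as the stimulation available and the gap between arms as the arginase effect. Expect little gap through 24 hours.
8. Verify any suppression with a second inhibitor or 500 to 1,000 µM arginine. Rescue should overshoot control because the stimulant remains.

The timings rest on limited evidence, so use the crossover you find. The stimulant is unidentified, and activation during isolation may contribute to its release. It might also replace a nutrient lost in dialysis, so repeat with complete serum before generalizing.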